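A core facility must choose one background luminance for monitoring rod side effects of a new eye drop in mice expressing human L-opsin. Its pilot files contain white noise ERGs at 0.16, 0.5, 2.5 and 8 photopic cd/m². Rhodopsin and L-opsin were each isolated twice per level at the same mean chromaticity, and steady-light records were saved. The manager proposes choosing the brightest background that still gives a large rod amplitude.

Question 1. Why might the manager's rule select an unsuitable background?

Answer. It assumes that any large response to rhodopsin modulation is the normal rod waveform. With increasing light, that waveform shrinks and can give way, at about 2.5 to 10 cd/m², to an inverted cone-like one only slightly smaller than the L-opsin response. Software would read its negative lobe near 40 ms as the rod trough, making 8 cd/m² look attractive. The facility would then judge rod safety from a signal of unproven origin, and might mistake an effect on cone pathways for rod damage.

Question 2. How should the facility decide which backgrounds are eligible?

Answer. It should establish shape and sign before measuring size. First, cross-correlate each record with the isolated pigment's excitation, because using an LED waveform can reverse the sign. Process the steady-light records likewise to estimate noise. Next, compare each rhodopsin trace that exceeds noise with two templates: the 0.16 cd/m² rod response and the negated L-opsin response from the same background. Use signed correlation, as r² discards polarity.

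A trough near 32 ms followed by a peak near 60 ms supports eligibility. A peak near 15 ms followed by a trough near 40 ms indicates inversion. Display inverted levels separately and unaltered, leaving them out of the rod curves rather than scoring them as zero. Reports from different laboratories conflict, so check the pilot traces for the transition instead of assuming a cutoff.

Question 3. How is the final choice made?

Answer. At eligible levels, measure the early and late troughs against the first 6 ms, the peak against the early trough, and latencies from zero lag. Correlate the repeats point by point, then choose a level with a strong, repeatable rod response well below the transition. That will probably be 0.16 or 0.5 cd/m². Near 2.5 cd/m², repeatability can almost disappear, leaving little chance of detecting a side effect.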